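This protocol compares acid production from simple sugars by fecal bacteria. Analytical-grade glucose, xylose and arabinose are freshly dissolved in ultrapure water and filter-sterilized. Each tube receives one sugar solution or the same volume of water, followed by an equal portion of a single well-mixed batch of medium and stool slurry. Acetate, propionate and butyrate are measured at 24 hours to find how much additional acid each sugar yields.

1. Confirm the substrates against the preparation record. Separate starting measurements are needed when a test material can bring acids with it, as food digests can even after dialysis. These solutions contain only pure sugar and water, so they add none of the measured acids, and ordinary endpoint subtraction applies.
2. Keep the inoculated medium mixed while dispensing. Any acids from stool or medium then enter all tubes equally and cancel in the comparison.
3. Stop all cultures at 24 hours, centrifuge them and freeze the supernatants. Uniform handling prevents some tubes from fermenting longer than others.
4. For each acid, calculate the sugar's effect as C(sugar, 24 h) − C(water, 24 h). Because the tubes began alike, this equals the difference between their net changes.
5. Compare the sugars using the mean effects and their uncertainty across replicates. Describe each value as additional net production over 24 hours, since bacteria may have used some of the acid they formed.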